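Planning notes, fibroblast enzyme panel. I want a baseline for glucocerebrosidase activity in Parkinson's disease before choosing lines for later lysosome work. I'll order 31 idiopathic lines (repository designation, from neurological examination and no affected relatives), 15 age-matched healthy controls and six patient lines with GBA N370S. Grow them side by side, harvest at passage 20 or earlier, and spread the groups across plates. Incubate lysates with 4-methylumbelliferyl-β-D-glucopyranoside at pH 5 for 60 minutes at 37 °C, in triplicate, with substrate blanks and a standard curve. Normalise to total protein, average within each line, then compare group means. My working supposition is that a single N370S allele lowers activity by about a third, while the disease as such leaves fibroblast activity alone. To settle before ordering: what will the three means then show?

I first wonder what the idiopathic label guarantees. An examination and a negative family history don't exclude GBA variants, because most carriers never develop Parkinson's disease. Some of these 31 lines could therefore be unrecognised carriers.

How much would that move the mean? At a rough carrier frequency of 5 to 10%, I'd expect two or three lines. If each loses a third of its activity, the group mean falls by only about 2 to 3%. Even at 20%, plausible with substantial Ashkenazi ancestry, it falls by about 7%. Ordinary variation between fibroblast lines is probably a few tens of percent, so I would be unlikely to resolve either shift against 15 controls. A 15% deficit would require nearly half the lines to be carriers, which is implausible for an unselected collection.

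With controls set at 100%, I therefore expect the idiopathic mean to be essentially the same, perhaps 97 to 98%, and the N370S mean to be about 67%, provided those six lines are heterozygous. I can order the panel as planned. I would genotype the individual lines chosen for later lysosome work, since a hidden carrier matters much more there than in this average.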